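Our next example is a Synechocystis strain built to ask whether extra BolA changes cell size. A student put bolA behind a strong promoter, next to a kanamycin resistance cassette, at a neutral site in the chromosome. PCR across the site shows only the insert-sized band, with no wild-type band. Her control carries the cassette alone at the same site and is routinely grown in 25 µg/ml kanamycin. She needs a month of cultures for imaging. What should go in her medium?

Most of you would reach for the control's 25 µg/ml, and here you would be right.

Recall when that choice goes wrong. If a replicating plasmid strongly expresses a protein that is harmful in excess, heavier selection probably favors cells with more copies, and the protein climbs to lethal levels. That kind of strain may survive on only a tenth or so of the control's dose. You would then titrate to a few micrograms per milliliter and watch for lysis through several transfers, since the first culture can overstate tolerance roughly fourfold.

But where is her gene? It is in the chromosome, and the missing wild-type band tells you that the insertion is fully segregated. Every chromosome copy already carries it, and there is no expression plasmid whose copy number kanamycin could push upward.

So she grows both strains at 25 µg/ml, subcultures on her normal schedule, confirms the extra BolA by immunoblot, and measures cell diameters at matched growth stages. She has no reason to spend weeks on an antibiotic dilution series.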